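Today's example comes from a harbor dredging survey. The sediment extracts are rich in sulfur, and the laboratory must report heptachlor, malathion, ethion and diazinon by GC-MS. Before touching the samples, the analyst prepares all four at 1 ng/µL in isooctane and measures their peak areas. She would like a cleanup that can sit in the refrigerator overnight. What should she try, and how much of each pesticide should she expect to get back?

She should try granular copper and expect something like 85–90% of each. If you predicted far less, you probably remembered the warning in EPA Method 3660B, which concerns fine powder. Coarse particles expose much less surface, the likely reason they are so forgiving. Ranking the four by reactivity will also mislead you, because their recoveries should lie close together. Nor would tetrabutylammonium sulfite be gentler overall, despite the extra labor.

Here is the recipe. Treat high-purity, 10–40 mesh granules with concentrated hydrochloric acid. Wash them three times in ultrapure water, and repeat that with methanol and finally dichloromethane. Dose by the half-teaspoon until incoming copper remains shiny. After the night's refrigeration, add more if further discoloration has developed.

Only then does she add internal standard. She divides each pesticide's area by the standard's area and expresses the treated ratio as a percentage of the untreated ratio, using triplicates. Anything well under 80% calls for checking particle size, leftover acid and dose. The evidence is narrow, so harbor extract needs its own spike and sulfur checks.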